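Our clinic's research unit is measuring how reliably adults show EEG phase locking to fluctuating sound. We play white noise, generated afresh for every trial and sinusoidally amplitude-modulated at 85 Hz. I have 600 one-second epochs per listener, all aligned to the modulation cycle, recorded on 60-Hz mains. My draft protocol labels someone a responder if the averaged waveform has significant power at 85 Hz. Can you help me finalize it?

Keep 85 Hz as your target. Extra targets are needed when you ask whether someone follows the components of a modulated tone. In that case there is a fixed carrier with two sidebands, and a healthy listener may show a response at a sideband alone. You are modulating fresh white noise, which has no discrete carrier or sideband lines. What repeats across your trials is the envelope, and the usual envelope test answers your question.

1. Average all accepted epochs in the time domain, and compute the unpadded one-second spectrum.
2. Take the power at 85 Hz and divide it by the mean across 75 to 84 Hz and 86 to 95 Hz. These 20 bins avoid the mains frequency.
3. Label the listener a responder when the result exceeds 3.23, the 5% point of F(2, 40), assuming the background is roughly flat there.
4. Confirm the false-alarm rate with no-sound epochs, and check for equipment pickup with sound delivery blocked.

Describe the outcome as an envelope-following response that was either detected or not detected.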